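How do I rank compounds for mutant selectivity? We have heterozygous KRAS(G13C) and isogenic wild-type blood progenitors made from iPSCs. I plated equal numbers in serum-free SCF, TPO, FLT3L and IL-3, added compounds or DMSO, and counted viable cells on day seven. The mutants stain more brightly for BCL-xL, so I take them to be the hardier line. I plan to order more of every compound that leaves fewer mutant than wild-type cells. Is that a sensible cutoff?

**Best answer:** An inactive compound could pass that cutoff. These mutants survive and cycle better than wild type in SCF plus FLT3L, but yield fewer cells when IL-3 is present. Look at your DMSO wells, where they may already be behind. BCL-xL cannot establish hardiness, because you stained only the survivors.

Normalize each genotype to its own vehicle:

Relative yield = viable cells with compound / viable cells with DMSO.

Then divide mutant relative yield by wild-type relative yield. Values reproducibly below one suggest selectivity, so rank on that.

Before ordering, retest the leaders in SCF plus FLT3L with and without IL-3, alongside your full cocktail. Plate equal numbers of sorted progenitors from independent differentiations, and measure EdU incorporation and Annexin V/7-AAD staining, keeping dying cells in the death analysis. This shows whether a hit also works where mutants have the advantage. Rich medium remains reasonable for the main screen, since poor viability makes lean cultures noisy.

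The evidence for this reversal is narrow and other labs' results are mixed, so confirm it in those vehicle wells.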